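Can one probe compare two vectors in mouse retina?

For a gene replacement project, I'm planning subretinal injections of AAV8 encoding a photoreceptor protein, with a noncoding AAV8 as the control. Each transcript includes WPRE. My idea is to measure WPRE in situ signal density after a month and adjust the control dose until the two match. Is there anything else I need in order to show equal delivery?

Best answer: Validate the stain for your pair before adjusting anything. In rat midbrain, a self-complementary AAV5-CBh null gives less WPRE signal than the α-synuclein version even with half again as much vector. The mechanism hasn't been worked out, and retina with your constructs may or may not do the same.

Bring both stocks to one titer using droplet digital PCR, with replicate dilutions that agree. Check that labeling spans the intended retinal area and that its extent makes sense for the dose. Since a weak lot might pass that test, inject a few mice at matched titers and compare WPRE signal with retinal vector DNA before any photoreceptor loss.

Will that definitely work? No, this approach is unproven for your system, and equal DNA supports equal delivery without showing that all the genomes function. It does give you evidence independent of RNA levels.

If control DNA is lower, inspect the lot and injection technique. If only its signal is lower, keep the dose and give up density matching. If both are similar, use density at the time point you checked.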